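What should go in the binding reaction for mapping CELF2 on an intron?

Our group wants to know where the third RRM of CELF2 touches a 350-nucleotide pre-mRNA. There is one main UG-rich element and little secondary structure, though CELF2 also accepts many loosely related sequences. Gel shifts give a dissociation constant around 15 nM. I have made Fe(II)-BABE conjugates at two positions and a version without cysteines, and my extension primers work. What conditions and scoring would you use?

Bind in 9% (v/v) splicing-competent nuclear extract, using about ten conjugate molecules per RNA. People normally stick to purified components because extracts scavenge hydroxyl radicals. However, an exposed intron offers CELF2 plenty of second-rate sites, and cutting at those raises the background. The extract's own RNA-binding proteins probably block them, letting the preferred contacts stand out.

1. Give the transcript a short 95°C treatment and cool it rapidly on ice.
2. Prepare 33 µL mixtures with 0.1 µM transcript, the extract, 20 mM HEPES-KOH pH 7.4, 100 mM KCl, 2.5 mM MgCl₂, 1 mM ATP and 20 mM creatine phosphate. The need for those last two is untested. Don't substitute reticulocyte lysate, because its catalase removes peroxide.
3. Put 0.9 µM conjugate in one set and 1.2 µM in another. Your gel shift lacked competing proteins and may understate what you need.
4. Allow 30–45 minutes at 30°C, then cool for 5–10 minutes.
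5. Start cleavage with fresh ascorbic acid (5 mM final) and H₂O₂ (0.025% final), leaving the tubes on ice for 10 minutes.
6. Quench with one volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Purify the RNA and extend your primers.

For scoring, mock-conjugate your cysteine-free protein and run it in the same extract. Equalize lanes using constant background bands, then divide each band by its control counterpart. A ratio of 2 or above is strong. Ratios from 1.2 to 2 are weak and tend to fluctuate, so repeat them.

The benefit has not been quantified or shown to be general. Try omitting extract, titrate the protein, and choose the best repeatable ratios. Finally, confirm that both variants regulate splicing and that disrupting the UG element or RRM3's binding surface abolishes cutting. An intense band alone doesn't establish a regulatory role.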